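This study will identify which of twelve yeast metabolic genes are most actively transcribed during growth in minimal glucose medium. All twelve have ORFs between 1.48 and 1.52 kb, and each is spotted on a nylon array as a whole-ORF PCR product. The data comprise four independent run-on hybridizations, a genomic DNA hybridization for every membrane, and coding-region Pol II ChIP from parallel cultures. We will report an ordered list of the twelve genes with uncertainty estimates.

We will divide each background-subtracted run-on intensity by the genomic DNA intensity of that spot on that membrane, because spots differ in DNA content and hybridization efficiency. We will then normalize the replicates, average them, and order the genes, giving confidence intervals from the four log2 values.

An additional adjustment would be needed if the panel spanned a broad range of lengths or mixed probe designs. Run-on signal loses more with increasing length than ChIP signal does, which inflates short genes unless the difference between the two fitted trends is removed for each design. Here, every ORF is essentially 1.5 kb and every probe covers the whole ORF. The genes share practically the same length effect, so it cancels from their ratios. We will therefore fit no length curves and use the DNA-normalized values directly.

Genes whose differences fall within replicate uncertainty will be reported as unresolved. ChIP will serve only as a descriptive comparison, since it includes inactive polymerases. Reading the signals as rates assumes uniform elongation speed, and the double-stranded probes also detect antisense transcripts.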